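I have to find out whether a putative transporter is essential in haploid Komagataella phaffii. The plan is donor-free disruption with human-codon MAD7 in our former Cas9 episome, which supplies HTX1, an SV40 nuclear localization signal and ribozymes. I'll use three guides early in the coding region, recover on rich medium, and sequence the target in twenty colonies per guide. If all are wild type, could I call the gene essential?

Missing mutants because they look normal isn't a concern, since I'm genotyping directly.

But I would be arguing from an absence, using a tool whose credentials come from a version with a different enzyme. Components don't necessarily keep their performance across such a swap, and a tool that barely works produces the same blank as a change that kills. Here, MAD7 with SV40 could give sixty unedited colonies at a perfectly dispensable gene. The error would run towards falsely declaring it essential.

In K. phaffii, the SV40 signal that suits Cas9 usually leaves MAD7 making almost no mutants, and the explanation isn't known. I'll use the host's Set7 signal instead, fused to a human-codon sequence copied exactly from a validated Set7 construct, because different optimizations give very different rates. Alongside the transporter, I'll target GUT1, score 40–70 colonies on glycerol and sequence several. Even with that control working, MAD7 guides often fail, so a blank would remain only suggestive. I'd then ask whether the same guides disrupt the native gene when a guide-resistant second copy is supplied.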